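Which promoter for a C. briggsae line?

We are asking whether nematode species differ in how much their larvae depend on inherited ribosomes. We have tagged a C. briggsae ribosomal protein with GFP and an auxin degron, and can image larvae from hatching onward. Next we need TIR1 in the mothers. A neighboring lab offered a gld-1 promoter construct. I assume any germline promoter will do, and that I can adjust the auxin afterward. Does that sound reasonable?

Hatchling fluorescence reports the protein left after oogenesis and embryogenesis, so it depends on where and when TIR1 acts. Extra auxin cannot cause degradation in cells lacking TIR1.

Settle the promoter first. In C. elegans, gld-1p can leave hatchling ribosomal protein untouched even at 1 mM auxin. It acts mainly in the distal germline, so later synthesis might replace the loss, although the cause is unresolved. The better starting point is sun-1p, which covers the germline and early embryo. That preference rests on one protein in C. elegans, so verify it in your species:

1. Make the tag and sun-1p::TIR1 homozygous.
2. Move L4 mothers onto 250 µM IAA for 24 hours at 25°C, leaving some untreated.
3. Hatch their embryos in auxin-free chambers with food.
4. Divide background-subtracted fluorescence by body area at hatching, and normalize to the untreated group.

Aim for a 10-15% drop. If high doses change nothing, try another promoter. Compare growth about 2.5-6 hours after hatching, because in C. elegans both the deficit and the slowdown fade during L1.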